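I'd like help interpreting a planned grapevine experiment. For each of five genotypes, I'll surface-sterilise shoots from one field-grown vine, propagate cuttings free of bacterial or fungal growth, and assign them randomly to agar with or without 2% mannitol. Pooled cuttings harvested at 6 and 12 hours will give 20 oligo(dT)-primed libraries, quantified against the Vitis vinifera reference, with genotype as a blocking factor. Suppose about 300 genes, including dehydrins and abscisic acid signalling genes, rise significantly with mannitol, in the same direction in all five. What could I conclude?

Let's draw five vines, each supplying cuttings to both media at both times. That gives our 20 libraries, and every mannitol sample has a control from the same vine, harvested after the same interval. Cutting, transfer and time of day are therefore shared within each comparison.

Now we can ask what came in from the field. Surface sterilisation and clean cultures do not exclude viruses, which pass readily through cuttings and can alter host expression. Some also have polyadenylated RNA that would enter our libraries. To produce these 300 genes, though, infection would have to be consistently heavier in the mannitol arm in all five genotypes. Cuttings from one vine largely share its infections, and random assignment and pooling even out differences in titre. Twelve hours leaves little time for a large treatment-driven change in viral load. Viral reads would mostly fail to map to the grapevine reference, costing us some depth. Infection could modify the size of a vine's response, but it is a very unlikely source of the shared response.

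Next we can ask whether 2% mannitol is a plausible stimulus. It is about 110 mM, which lowers osmotic potential by roughly 0.27 MPa. That is mild but enough to elicit a response, and dehydrins and abscisic acid signalling genes are what we would expect to rise. Mannitol may have some effects of its own, but these would have to mimic that familiar programme to overturn the reading.

We can conclude that mannitol induces an early osmotic stress response, consistent with abscisic acid involvement, that is shared by these five genotypes in culture. Those genes are reasonable candidates for testing under soil drought. With one source vine per genotype, we could not assign differences between the vines purely to genetics, but that does not weaken the common treatment effect.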